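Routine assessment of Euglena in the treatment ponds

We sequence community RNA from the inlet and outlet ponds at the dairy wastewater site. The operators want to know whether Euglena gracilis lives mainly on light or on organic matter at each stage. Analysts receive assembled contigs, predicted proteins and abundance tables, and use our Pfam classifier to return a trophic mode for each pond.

1. Make the species bin twice, using identical settings and two databases that cover Euglena, preferably from different transcriptomes. Gaps in a reference resemble unexpressed genes and can decide the call.
2. Classify both versions separately. Adjusting cutoffs within one database cannot reveal what it lacks.
3. Compare summed transcripts per million for photosynthetic and catabolic KEGG pathways in each bin, because even matching calls can be wrong.
4. Report a predicted difference between ponds only when both databases and the pathways support it. Mark conflicting results as unresolved.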